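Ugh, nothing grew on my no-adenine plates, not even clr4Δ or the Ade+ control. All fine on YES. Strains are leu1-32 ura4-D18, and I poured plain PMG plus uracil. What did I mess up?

You left out leucine. Your strains are leu1-32, so they can't grow on PMG plus uracil whatever their adenine status. YES supplies leucine, which is why everything grew there.

Repour PMG with leucine and uracil at 225 mg/L each, still without adenine. For leucine, that is 30 ml per litre of a 7.5 mg/ml stock. Pour a few plates from the same batch with adenine at 225 mg/L too, so you can tell silencing from poor growth on minimal medium. Check the full genotypes for other markers, such as his or arg alleles, while you're at it.

To rescue spare plates, spread about 0.75 ml of that leucine stock on each 25 ml plate, let it dry in and leave it overnight to diffuse. Then spot fresh cells, washed in water to limit adenine carryover. That is fine for a quick answer, though freshly poured plates are better for comparing subtle differences.

Give them three to five days at 30 to 32°C. The Ade+ control should grow well and, assuming a silenced ade6+ reporter, clr4Δ should clearly outgrow the silenced parent. If the Ade+ control still fails on both media, check the PMG itself, particularly the glucose, vitamins and minerals.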